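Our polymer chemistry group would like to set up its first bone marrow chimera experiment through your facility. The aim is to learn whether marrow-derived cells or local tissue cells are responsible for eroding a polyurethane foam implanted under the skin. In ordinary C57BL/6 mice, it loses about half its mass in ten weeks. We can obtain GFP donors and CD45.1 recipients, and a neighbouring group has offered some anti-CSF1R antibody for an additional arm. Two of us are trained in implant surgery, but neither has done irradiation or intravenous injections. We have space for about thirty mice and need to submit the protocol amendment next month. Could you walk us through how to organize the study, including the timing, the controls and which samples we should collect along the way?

I'd transplant GFP marrow into CD45.1 recipients, wait eight to ten weeks, then implant for ten weeks. Allow six months overall. The chimeras show where cells originate, while the antibody arm tests whether reducing CSF1R-dependent cells slows erosion.

1. Allocate thirty mice as three donors, four unirradiated implant controls, five chimeras for early histology, and nine chimeras each for anti-CSF1R and isotype. The unirradiated controls reveal whether irradiation alters erosion. Check group sizes against your existing variability.

2. Cover irradiation, injections, bleeds, analgesia and humane endpoints in the amendment. Have experienced facility staff irradiate and inject, since a missed injection can be fatal.

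3. Use sex-matched recipients aged eight to twelve weeks and donors on a C57BL/6 background. A typical regimen is two doses of 5 to 5.5 Gy, three to four hours apart, adjusted for the irradiator, followed by five million marrow cells intravenously within a day. Provide sterile housing and wet food, and weigh daily for two weeks.

4. Bleed at eight weeks, aiming for over 90% donor myeloid cells by CD45.2 and GFP.

5. Start antibody a week before implantation and continue throughout. For AFS98, around 400 micrograms intraperitoneally three times weekly is a reasonable start. That totals about 120 mg, so check your neighbours' supply.

6. Implant two preweighed foams per mouse, one for histology and one for dry mass and electron microscopy. Collect the early group at three weeks and the rest at ten, along with blood, marrow and distant skin. Put unimplanted foam through the same tissue removal procedure.

Use fixed frozen sections stained for GFP, CD68 and CD45.1, with a foam-only autofluorescence control. Confirm depletion at the foam itself, because recruited monocytes and giant cells can withstand anti-CSF1R. Even a small remainder may sustain erosion, so unchanged mass loss would not show that local tissue cells are responsible.

If your foam is oxidation-sensitive, as polyether urethanes are, list gp91phox-deficient donors in the amendment for a follow-up. Their phagocytes lack the oxidative burst, so slower erosion than with matched normal marrow would implicate oxidants from marrow-derived cells. A foam degraded mainly by hydrolysis or enzymes needs a different test.

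Irradiation also replaces many dermal macrophages with donor cells. If you need to separate resident macrophages from new recruits, shield the implant site and compare foam, skin and blood chimerism.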